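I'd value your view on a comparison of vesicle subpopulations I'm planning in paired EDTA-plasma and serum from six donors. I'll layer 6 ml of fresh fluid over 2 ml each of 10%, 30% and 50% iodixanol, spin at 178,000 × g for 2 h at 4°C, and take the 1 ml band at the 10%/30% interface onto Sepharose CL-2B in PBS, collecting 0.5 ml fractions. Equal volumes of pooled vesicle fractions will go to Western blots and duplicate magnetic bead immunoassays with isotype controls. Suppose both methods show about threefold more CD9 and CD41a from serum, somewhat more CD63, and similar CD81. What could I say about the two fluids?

If this comparison were to mislead despite clean isotype controls and agreement between methods, the fault would probably lie before the samples were divided, since both assays inherit the same purification. The first candidate is selective loss, because only one density band and certain column fractions are kept. Losing serum vesicles, however, would shrink the observed excess. Creating it would require plasma to lose about two thirds of its CD9 and CD41a vesicles relative to serum while retaining its CD81 vesicles. The 10%/30% interface collects a broad density range, roughly 1.06 to 1.16 g/ml, and both fluids pass through the same column. Plasma's slightly higher viscosity could modestly affect recovery, but is unlikely to produce so large and selective a difference.

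A second candidate is EDTA, which can disrupt the calcium-dependent CD41/CD61 complex and weaken binding by some antibodies. An isotype control would not reveal this. It could exaggerate the CD41a difference on beads, but would not readily explain the same difference on a denaturing blot or the parallel rise in CD9.

The remaining step is blood collection itself. Clotting activates platelets, which release vesicles rich in CD9 and CD41a, with some CD63 and little or no CD81. That predicts the whole pattern without any failure of purification. An error would arise only if the extra serum vesicles were assumed to have been circulating in the donor.

The supported conclusion is that serum and plasma yield different vesicle mixtures. Per volume of fluid, serum gives about threefold more vesicle-associated CD9 and CD41a, most likely through platelet release during clotting, while the CD81-bearing population is little changed. These are marker signals in the recovered fractions, so they do not establish a threefold rise in total vesicle number. Plasma is the better choice for representing circulating vesicles, and the two fluids should not be used interchangeably.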